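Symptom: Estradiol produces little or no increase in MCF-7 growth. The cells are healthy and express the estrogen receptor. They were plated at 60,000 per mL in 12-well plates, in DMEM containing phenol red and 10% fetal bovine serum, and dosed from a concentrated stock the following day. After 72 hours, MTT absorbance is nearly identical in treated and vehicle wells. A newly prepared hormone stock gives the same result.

Likely cause: Factors secreted by the cells build up and suppress the response. Background estrogen is probably too low to saturate the receptor.

Remedy: Reduce seeding to about 10,000 cells/mL. After overnight attachment, draw off all the medium and replace it with warm, fresh medium containing 1 nM estradiol or matched solvent. Repeat every 24 hours, including vehicle wells. Re-dosing, higher doses and extra volume fail because the old medium remains. The supporting evidence is limited, so check the improvement against unchanged wells with cell counts.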